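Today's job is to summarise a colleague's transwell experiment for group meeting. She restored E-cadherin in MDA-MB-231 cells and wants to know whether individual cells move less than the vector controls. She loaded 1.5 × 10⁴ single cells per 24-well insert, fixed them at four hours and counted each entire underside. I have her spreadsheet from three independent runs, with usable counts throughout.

Normally I would divide test counts by control counts and call that relative motility, which can mislead when stickier cells sit crowded for hours and hold each other above the filter. E-cadherin makes that worth a thought. But her load covers only around a tenth of the membrane, and she stopped at four hours. The cells had little chance to gather, so the ordinary reading stands. I will calculate the E-cadherin-to-vector ratio for each run, plot all three with their geometric mean, and present that as the effect on individual motility.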